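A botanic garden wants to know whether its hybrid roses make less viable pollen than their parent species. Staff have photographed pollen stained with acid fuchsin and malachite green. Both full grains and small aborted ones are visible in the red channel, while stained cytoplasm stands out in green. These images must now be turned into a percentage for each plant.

Most people would count both channels above one small area. With N grains, V of them viable, red gives N. But if viable grains average f stained blobs, visible only in green, green gives V(1 + f). The estimate becomes 100(V/N)(1 + f), however many images are taken.

Only red needs to admit small objects. Therefore, keep its minimum below the aborted grains, and lift green's to just below the smallest viable grain. Smaller blobs disappear, leaving 100V/N. Whether roses produce such blobs needs checking, so inspect and hand-count images from each genotype.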